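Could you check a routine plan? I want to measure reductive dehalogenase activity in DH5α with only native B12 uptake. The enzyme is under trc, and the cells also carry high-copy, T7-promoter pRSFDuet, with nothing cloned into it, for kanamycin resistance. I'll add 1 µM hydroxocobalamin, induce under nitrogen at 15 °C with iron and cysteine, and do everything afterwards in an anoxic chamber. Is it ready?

Oxygen damage is the usual concern, but your nitrogen and chamber cover that.

I also paused over an abundant, nominally silent element sitting in a baseline. Slight activity from many copies can lift such a baseline well above its true value. When pRSFDuet carries the uptake genes btuCEDFB, it can roughly double cobalt loading and activity in DH5α despite the absence of T7 polymerase, possibly through background transcription.

To supply transporter, though, a plasmid has to encode it, and yours has no insert. All uptake will come from chromosomal genes, just as you intend. Since trc in DH5α is a good starting system even with native uptake, run the plan as written.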